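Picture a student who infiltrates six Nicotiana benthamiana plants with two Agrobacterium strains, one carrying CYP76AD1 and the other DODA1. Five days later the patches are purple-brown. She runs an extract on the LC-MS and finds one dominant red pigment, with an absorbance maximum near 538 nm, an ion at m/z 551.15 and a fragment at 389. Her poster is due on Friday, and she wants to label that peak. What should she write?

First she should compare its retention time with both gomphrenin I and betanin standards, on a gradient that separates them. Her spectra fit either isomer, so they cannot justify writing "betanin." In fact, she should expect gomphrenin I. She supplied no glucosyltransferase, and a leaf enzyme probably puts glucose on position 6 of betanidin, whereas betanin carries it at position 5. The evidence is limited and that enzyme is unidentified, so she should also spike in each standard separately. The right one will enlarge her peak without splitting it.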